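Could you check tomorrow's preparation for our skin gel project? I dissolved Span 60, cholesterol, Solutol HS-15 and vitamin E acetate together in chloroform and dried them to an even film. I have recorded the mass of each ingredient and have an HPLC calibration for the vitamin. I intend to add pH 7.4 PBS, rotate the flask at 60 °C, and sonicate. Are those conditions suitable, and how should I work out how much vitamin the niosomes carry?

Keep both the 60 °C bath and the PBS. Warm hydration is the normal way to turn a Span 60 film into vesicles, and a cold film tends to disperse poorly.

Heat becomes a liability for this membrane when finished vesicles must draw in a weak base, such as doxorubicin, using trapped ammonium sulfate. Warming seems to dissipate that gradient, which is why room temperature and alkaline Tris suit that job. Your vitamin is already in the film and stays with the bilayer because it is oily. You have no gradient to lose, and raising the pH would offer no benefit.

Prewarm the PBS, add it to the flask, and rotate for 30 to 60 minutes, until the glass is clear of film. Sonicate, let the suspension cool, and inspect it under a microscope for oil droplets. Set aside an aliquot, then isolate the vesicles from an equal aliquot by gel filtration. Dissolve each in isopropanol for HPLC. Divide the vitamin mass in the vesicle fraction by that in the untreated aliquot to obtain the fraction incorporated.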